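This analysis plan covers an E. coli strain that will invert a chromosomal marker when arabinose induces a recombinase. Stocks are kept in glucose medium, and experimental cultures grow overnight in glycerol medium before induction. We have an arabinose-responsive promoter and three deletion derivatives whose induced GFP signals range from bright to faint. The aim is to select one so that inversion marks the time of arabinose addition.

Candidates will be ranked by uninduced expression in glycerol, because deletions can remove repression along with strength, and glucose can mask that loss. Yeast GALL illustrates the risk, being much weaker than its parent GAL1 yet leakier in raffinose. Our derivatives need their own test.

Each will drive degron-free GFP from one verified chromosomal copy. We will subtract glycerol-grown reporter-free cells from the steady-state signal, then divide by the fully induced parent's background-corrected signal. We will select the tightest adequately inducible candidate and count inversions in uninduced cultures, since fluorescence can miss rare events.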